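SAMHD1 D137A is not a safe null control for dNTP depletion in cells

When overexpressed in cycling 293T cells with endogenous SAMHD1 knocked down, the allosteric-site mutant D137A lowers dNTP levels. Two days after transient transfection, levels sit between those with empty vector and those with wild type, whereas the catalytic-site mutant D207N does not lower them. Results differ between labs, however, so check this in your own cells.

Purified D137A is reportedly defective in tetramerization and dNTP hydrolysis, which makes it a tempting inactive control. But if it lowers dNTPs in your cells, you could wrongly conclude that a phenotype it shares with wild type is independent of dNTP depletion. Use D207N as the hydrolase-dead control instead.

The reason D137A lowers dNTPs is unproven. It could retain some hydrolase activity, or it could act indirectly through the cell cycle or dNTP synthesis. D207N is the better null either way.

Partial depletion is not a rule for regulatory mutants. In the same system, the phosphorylation-site mutants T592A and T592D lower dNTPs about as much as wild type does. The oligomerization mutant L428S/Y432S also lowers them. For other mutants, other cell types or endogenous expression levels, measure dNTPs before calling a mutant inactive.

Measure your downstream phenotype separately, too. Wild type, T592A and T592D give similar dNTP pools, yet of these only T592A strongly restricts LINE-1 retrotransposition. Adding the D137A mutation to T592A blocks that restriction, so D137A can still disable a downstream function.

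To check D137A, transfect empty vector, wild type, D137A and D207N in three independent experiments. Measure dATP at 48 hours and blot the same samples for SAMHD1. Interpret the result only if wild type lowers dATP and D207N matches empty vector. If D137A lowers dATP, treat it as a dNTP-depleting variant. If it matches empty vector at expression similar to wild type, drop the expectation of partial depletion in your conditions. In either case, keep D207N as your null.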